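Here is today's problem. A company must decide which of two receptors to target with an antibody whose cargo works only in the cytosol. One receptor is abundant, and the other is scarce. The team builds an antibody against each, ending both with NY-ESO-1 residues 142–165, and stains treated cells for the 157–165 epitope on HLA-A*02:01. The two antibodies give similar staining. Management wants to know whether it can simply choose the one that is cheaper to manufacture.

Before we talk about cost, look at where those proteins stop. Residue 165 is the end of the fusion and also the end of the epitope. That free end can settle into MHC-I on the outside of the cell with the antibody still attached. So the tie might tell us nothing about either receptor, because most of the staining could need no entry at all.

How do we make entry necessary? We give the proteasome a job. Keep the upstream sequence and carry on to residue 178 or 180, adding 13 or 15 native residues. Would two do? They should stop the outside loading, but below about seven you risk losing the real signal as well.

Those numbers come from just one epitope on one platform, so try several tails. Stain after treatment at about 4 µM, for 18 hours at 37 °C or 3 hours at 4 °C. You want the strongest warm signal with no cold signal. Check that escape-deficient versions and HLA-matched cells without the receptor give only background. Now compare your receptors again, and if they still tie, discuss price.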